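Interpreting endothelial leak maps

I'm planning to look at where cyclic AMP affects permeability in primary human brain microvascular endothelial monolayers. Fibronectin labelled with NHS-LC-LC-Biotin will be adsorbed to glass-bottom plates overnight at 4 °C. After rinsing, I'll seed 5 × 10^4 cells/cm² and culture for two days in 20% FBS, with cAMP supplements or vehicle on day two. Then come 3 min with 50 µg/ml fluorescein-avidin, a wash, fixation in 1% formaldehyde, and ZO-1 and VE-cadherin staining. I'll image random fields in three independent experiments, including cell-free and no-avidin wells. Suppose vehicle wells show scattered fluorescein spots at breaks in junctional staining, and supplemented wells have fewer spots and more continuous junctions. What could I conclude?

Let's trace how a spot forms. Avidin added above the cells binds wherever it can reach the biotinylated fibronectin beneath them. Because the pulse and wash come before fixation, later membrane damage should not create new spots. Three minutes also leaves little time for transport through cells, so signal at junctional breaks fits passage between them.

Could biotinylation alter the monolayer? The reagent modifies lysines, and heavy labelling could weaken adhesion, but fibronectin's RGD motif contains no lysine. Over two days the cells also gain serum adhesion proteins and lay down their own matrix. Both arms share the coating, so it would have to disturb attachment substantially to manufacture the treatment effect. With otherwise confluent, well-spread cells, that is unlikely.

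We should also ask whether fewer spots could mean poorer detection. Free biotin can occupy avidin, but our dose supplies roughly 3 µM of binding sites, well above what serum contributes. A biotin-rich basal medium could use up some of them, but would do so in both arms, and bright cell-free wells in the same medium would confirm adequate binding. Alternatively, cAMP would have to make the cells remove or mask much of the substrate biotin within a day. That is a strained explanation when junctional staining independently improves too. The no-avidin wells cover autofluorescence and bleed-through.

We can therefore conclude that these monolayers leak an avidin-sized protein at discrete junctional discontinuities, and that cAMP supplementation reduces those sites while improving junctional continuity, consistent with a tighter paracellular barrier. We would report spot number and fluorescent area per field, alongside cell density and the fraction of spots at two-cell and three-cell contacts. The map captures three minutes of access for a protein of about 66 kDa, so it does not give a permeability coefficient or establish tightness to ions and small molecules.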